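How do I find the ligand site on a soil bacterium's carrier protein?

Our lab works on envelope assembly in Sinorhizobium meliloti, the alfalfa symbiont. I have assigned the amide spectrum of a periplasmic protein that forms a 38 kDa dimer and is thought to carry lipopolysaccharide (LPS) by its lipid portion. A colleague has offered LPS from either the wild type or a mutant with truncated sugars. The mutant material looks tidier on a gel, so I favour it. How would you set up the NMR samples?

Take the wild-type material, and confirm on your gel that it carries O-antigen. This is the choice most likely to decide the outcome. Truncated, rough LPS is more uniform, but it can be so poorly soluble that a true binder looks inert, even with detergent. The O-antigen on smooth LPS aids dispersal whether or not your protein recognises it.

Remove contaminating protein, nucleic acid and capsular polysaccharide. Then put ligand and protein into identical buffer without detergent. A reasonable start is 50 mM phosphate at pH 8 with 150 mM NaCl, at a temperature between 25 and 45 °C that your protein tolerates. At 38 kDa, deuteration and TROSY are worth considering, as are methyl labels.

Collect an LPS-free spectrum, then one at 0.1 mg/mL. Work by mass because chain lengths vary. Before each increase, divide every peak height by its starting height. Some proteins lose signals throughout a domain at only 0.2–0.5 mg/mL, probably because they ride on micelles. That tells you which domain binds but not where, and backing off may not give you shifts. If heights are steady, proceed to 0.8 mg/mL, and approach 2 mg/mL if little moves.

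For each amide, calculate √(ΔδH² + (0.14ΔδN)²). Mark anything above twice the standard deviation of the shifts, even if that is merely 0.02 ppm, and keep a separate record of missing peaks. You are unlikely to reach saturation, and a Kd fitted to total LPS would be misleading.

Believe the map if the marked residues sit together on the dimer, remembering that a site can span subunits. If you can get carbon-13 LPS, add unlabelled protein to it. A new upfield acyl methyl peak alongside unchanged O-antigen peaks supports lipid A contact.

The approach rests on one E. coli system and one serotype, so treat your first titration as a test. It will not establish an exact pose.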